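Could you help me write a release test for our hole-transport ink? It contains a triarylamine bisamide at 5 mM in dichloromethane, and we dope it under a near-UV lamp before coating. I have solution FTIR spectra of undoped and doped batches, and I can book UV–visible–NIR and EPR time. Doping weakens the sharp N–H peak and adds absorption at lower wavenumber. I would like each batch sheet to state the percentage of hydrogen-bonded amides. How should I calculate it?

Put an estimate on the sheet for the undoped ink and only an upper limit for the doped ink. Doping makes radical cations, which appear to associate with neutral molecules and weaken their free N–H band too. A few percent of radicals can affect several times their own number, enough to add tens of points to apparent bonding.

1. Split a batch and keep half dark, at the same age and thermal history, since millimolar solutions can assemble unaided. Scan the other half immediately before doping.

2. Obtain ε, the integrated molar absorptivity of free N–H, from undoped material diluted until fully dissociated. Convert each free N–H area A to α = 1 − A/(cℓε), with c the total molecular concentration and ℓ the path length.

3. Collect spectra throughout doping. Ordinary stacks absorb near 3290 and 1655 cm⁻¹, whereas oxidised and mixed-valence species give a very broad band near 3200 cm⁻¹ and a sharp one near 1566 cm⁻¹. Both drain the free bands near 3433 and 1683 cm⁻¹, so your shift to lower wavenumber does not itself show bonding. Never count the 3200 cm⁻¹ area as bonded N–H.

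4. Overlay normalised time courses for 1566 cm⁻¹, the absorption near 820 nm and EPR radical content calibrated with TEMPO. If N–H loss follows them, oxidation may account for it. Do not deduct the radical percentage, because that ignores the affected neutral molecules.

5. Word the sheet as follows: "Bonding is about X% undoped and at most Y% doped, with R% radicals. No increase is established."

6. Describe the ink as assembled by light only if both stack bands grow beyond the dark half and small-angle scattering agrees. Measure promptly, as radicals decay.

The evidence for this behaviour is narrow, and the assignments rest mainly on kinetics. Use steps 3 and 4 to check the positions and the size of the effect for your bisamide and solvent.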